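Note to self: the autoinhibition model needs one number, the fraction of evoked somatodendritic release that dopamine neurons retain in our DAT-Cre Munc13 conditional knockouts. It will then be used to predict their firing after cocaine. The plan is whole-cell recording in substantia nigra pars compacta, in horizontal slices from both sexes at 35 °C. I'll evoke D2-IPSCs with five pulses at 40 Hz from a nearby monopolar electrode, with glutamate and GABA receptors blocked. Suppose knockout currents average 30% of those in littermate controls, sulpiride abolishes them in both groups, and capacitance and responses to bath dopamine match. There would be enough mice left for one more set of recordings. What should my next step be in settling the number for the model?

The knockout current is 30% of control, sulpiride abolishes it, and capacitance and bath dopamine responses match. The tempting step is to enter 0.30 and spend the remaining mice tightening the estimate.

If that number proved wrong despite good recordings, what would have fooled me? Smaller cells or weaker D2 signaling are unlikely given the matching controls. Receptor saturation and facilitation during the train could distort the ratio, but it would still describe effective transmission during a burst. The more damaging error would be attributing the remaining current to the wrong cells. Sulpiride identifies the receptor, and says nothing about who released the transmitter.

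My electrode excites every nearby axon, whereas DAT-Cre removes Munc13 only from DAT-expressing neurons. The nigra has dense serotonergic input, which can take up and release dopamine, and noradrenaline can also activate D2 receptors. Those terminals keep their release machinery, and glutamate and GABA blockers do not silence them.

Is that enough to matter? I would expect a minor contribution in controls, but the knockout magnifies its importance. If other inputs supply 15% of the control current, true retention is 15 divided by 85, or about 18%, and compensation could lower it further. Remaining Munc13 isoforms could equally support real release, but nothing measured separates these explanations. They predict different responses to cocaine, because only release from dopamine neurons falls directly as their firing slows. More electrical recordings alone would preserve the ambiguity.

I will use the last mice to express a fast Cre-dependent opsin in dopamine neurons, in knockouts and DAT-Cre-positive controls, and take the model's number from the ratio of D2-IPSCs evoked by five flashes at 40 Hz. I will check that spikes follow equally in both groups, and interleave electrical trains in the same cells to expose any residual current that light cannot reproduce. I am fairly confident this is the right experiment, but unsure whether 30% will survive.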